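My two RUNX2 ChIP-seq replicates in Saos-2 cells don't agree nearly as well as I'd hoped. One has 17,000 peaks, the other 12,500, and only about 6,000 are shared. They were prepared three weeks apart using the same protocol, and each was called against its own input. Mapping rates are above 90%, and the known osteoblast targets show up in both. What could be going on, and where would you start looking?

My best bet is that one replicate has weaker enrichment, and many modest sites are falling on opposite sides of the calling threshold. Sharing about half of the smaller set is disappointing but often recoverable. Mapping rates say little about IP quality, and strong osteoblast targets can survive a mediocre ChIP.

Start by ranking each replicate's peaks by strength and plotting both ChIPs and both inputs over them as heatmaps. Check how many of the top 2,000 in each are called in the other. I'd consider these causes, in order:

- Enrichment or depth differs. The strongest peaks will agree, and unshared peaks will show faint signal in the other replicate. Downsample to equal depth and compare the fraction of reads in a common peak set. More sequencing helps if you have under about 20 million usable fragments, but won't fix a poor IP.
- One library has low complexity. Look for high duplication and spiky coverage. Remake it from more ChIP DNA with fewer PCR cycles.
- Background is being called as peaks. Saos-2 has an abnormal karyotype, so shallow inputs can leave false peaks clustered in amplified regions, with little central RUNX motif enrichment. Remove blacklisted regions and try calling both against pooled input, provided fragment sizes match. Also overlap shared and unshared peaks with DNase or ATAC data from Saos-2 or osteoblasts, since peaks outside open chromatin are often false even at a strict FDR. If the closed ones are mostly unshared and motif-poor, keep only accessible peaks in both replicates. RUNX2 may bind some closed sites, so test about ten by qPCR before dropping them.
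- The cultures differed. Suspect this if both have strong, motif-containing peaks absent from the other. Confluence and differentiation state affect RUNX2, so match density, passage and time since feeding.

If the strong peaks agree, call both again with MACS2 at a relaxed p of 0.01, run IDR at 0.05, and use that set. Rescue and self-consistency ratios below 2 would support moving on.

If one replicate is clearly poor, make a third with the same antibody lot and fresh formaldehyde, shearing to 200 to 500 bp. Before sequencing, check a negative region and a couple of middling sites by qPCR, since those reveal a weak IP better than your best targets do.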